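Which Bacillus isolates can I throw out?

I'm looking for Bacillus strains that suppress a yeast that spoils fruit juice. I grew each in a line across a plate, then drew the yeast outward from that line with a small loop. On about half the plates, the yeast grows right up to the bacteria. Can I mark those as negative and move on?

Not yet, because an indicator can grow beside a producer while being inhibited farther away. This occurs with Klebsiella against Streptomyces; its frequency in yeast is unknown, so check. Your loop sheds fewer cells as it travels, which mimics distant inhibition. Repeat by swabbing a standardized suspension evenly, including on matching Bacillus-free plates. Compare entire streaks, recording where thin or missing growth starts and ends, and total those lengths separately. Keep and retest isolates with distant inhibition. Mark one negative under these conditions only if the whole streak matches an evenly grown control.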